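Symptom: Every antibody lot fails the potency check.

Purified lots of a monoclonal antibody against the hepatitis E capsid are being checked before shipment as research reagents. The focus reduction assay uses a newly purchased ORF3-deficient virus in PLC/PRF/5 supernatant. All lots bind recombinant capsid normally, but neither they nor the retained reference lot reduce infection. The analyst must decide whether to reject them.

Treat the virus with 1% sodium deoxycholate for 2 hours at 37°C, then collect it on a 50 kDa ultrafilter. Even when ORF3 is absent, particles shed by PLC/PRF/5 cells carry a membrane that keeps good antibody off the capsid, so replacing the antibody will not help.

Confirm that a processed medium blank is nontoxic, retitrate, and repeat with equal infectious doses of treated and mock-treated virus. Strains may differ, so judge the lots only once the reference neutralizes the treated preparation and an irrelevant antibody does not.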